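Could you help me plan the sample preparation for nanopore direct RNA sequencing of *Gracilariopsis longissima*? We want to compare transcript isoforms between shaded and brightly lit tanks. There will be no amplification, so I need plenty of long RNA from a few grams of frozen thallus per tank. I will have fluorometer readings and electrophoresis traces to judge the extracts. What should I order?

Your species is an agar-producing red, and that matters more for extraction than the choice of sequencer. In this alga, phenol-free guanidine lysis with silica purification yields several times as much RNA as CTAB with lithium chloride, and leaves it more intact. Direct sequencing needs both advantages. Why the methods differ has not been established.

Order the standard RNeasy Plant Mini kit. The specialist PowerPlant version sounds better suited to sticky tissue but yields poorly, while QIAzol costs you integrity.

Grind each sample frozen and divide it among several columns, staying within the kit's loading limit. Pool eluates from the same tank, treat with DNase, and clean them up before library preparation. Season and collection site could change the outcome, so run spare thallus first. More than 1 µg of clean RNA with a 28S/18S ratio of at least 1.0 is a workable extraction target, but your library kit sets the total you need. Use that first yield to calculate the columns per tank, then process every tank by the guanidine route.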